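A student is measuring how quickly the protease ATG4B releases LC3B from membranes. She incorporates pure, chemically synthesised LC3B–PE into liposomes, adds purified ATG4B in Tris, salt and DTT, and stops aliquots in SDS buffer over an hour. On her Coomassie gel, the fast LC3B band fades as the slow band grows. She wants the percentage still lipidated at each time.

**1. What is the usual readout, and when does it fail?**

The fast band is counted as lipidated protein. With ATG7 and ATP present, soluble AMPylated LC3B can inflate that band, requiring liposome pelleting and a no-ATG3 control.

**2. Could that happen in her tubes?**

No. Her substrate was made chemically and never meets ATG7 or ATP, so nothing generates the intermediate.

**3. What should she calculate?**

She should use her existing lanes, taking 100 × fast / (fast + slow) from background-subtracted intensities within the linear range.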